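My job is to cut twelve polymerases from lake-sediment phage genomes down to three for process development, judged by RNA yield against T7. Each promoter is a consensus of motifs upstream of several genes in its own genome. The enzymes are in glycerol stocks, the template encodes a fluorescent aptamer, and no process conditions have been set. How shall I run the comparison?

Everyone will ask whether the promoters are clipped, but building each from several sites deals with that.

I'm more concerned that I have twelve strangers and working conditions only for their benchmark. If I lend them those conditions, a low score could mean either little ability or an optimum somewhere else. Bacterial geneticists run into this with indole, which protects cells against an antibiotic. A mutant can seem to have lost protection at the parent strain's dose when it merely needs more or less, possibly because its balance of defence and stress has moved.

T7 buffer would be my parent-strain dose, and any mismatch would push a candidate down the list. Since the process can be built around whichever enzyme wins, I'd be throwing away yield that we could really use.

For these enzymes, pH is the setting to vary first. Some peak abruptly near 6.5, with two to six times the output seen at T7's usual 7.5–8.0. The examples are few, but they show that 7.0 isn't low enough and that 6.0 can overshoot.

So the opening run will have all twelve and T7 at pH 6.5 in 40 mM MES and at 7.5 in HEPES. I'll check pH at 37 °C with NTPs and magnesium added, and read after dilution into one neutral dye buffer. I'll rank best against best, and titrate any faint but real activity in half units from 6 to 9 before cutting it.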